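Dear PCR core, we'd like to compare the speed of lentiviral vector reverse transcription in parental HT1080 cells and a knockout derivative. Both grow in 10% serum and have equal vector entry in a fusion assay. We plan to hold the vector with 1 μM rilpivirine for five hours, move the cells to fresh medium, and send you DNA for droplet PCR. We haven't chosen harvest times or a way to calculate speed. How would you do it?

Thank you for the outline. Unequal entry is the first objection most people would make, but your fusion assay answers it.

Our attention goes to measuring a rate just after a chemical arrest. What one sees then combines the speed of the process with the speed of its recovery, and fresh medium doesn't make the latter instantaneous. If your lines emerge from rilpivirine at different rates, you could credit the deleted gene with a role in DNA synthesis that it doesn't have. If both emerge slowly, a real difference could be hidden.

We can't say that rilpivirine behaves this way in HT1080 cells. However, nevirapine binds the same enzyme pocket reversibly, and four hours at 10 μM leaves synthesis suppressed in 293T cells after a medium change. The curve is flat or shallow, below even predictions that include particle decay, and the reason is unidentified.

Please therefore begin with untreated, pulsed and continuously treated cultures of each line, with matched medium changes. Harvest at washout, hourly for six hours and the next day, and sample the untreated cultures from the time of vector addition too. We'll measure early and late cDNA against one untreated reference, then compare each line's recovery slope with its own untreated initial rise, using continuous treatment to identify leakage.

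If both restart promptly, we can calculate speed from washout. Otherwise, use the untreated curves, or test a lower dose, shorter hold and extra washes before treating the medium change as time zero.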